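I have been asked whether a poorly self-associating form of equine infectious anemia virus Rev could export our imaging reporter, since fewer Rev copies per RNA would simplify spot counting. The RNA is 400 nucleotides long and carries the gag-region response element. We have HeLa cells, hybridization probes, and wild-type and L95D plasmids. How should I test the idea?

I need to subtract one property and keep the rest. But properties share residues, and an unnoticed second loss makes the first look vital. Stripping aromatic residues from TDP43 makes its droplets seem necessary for splicing, because two of those residues help splicing independently.

With L95D, the documented extra casualty is nuclear localization. My RNA would go unexported, and I would abandon a possibly workable idea.

I will therefore skip plain L95D and make a version ending in an SV40 nuclear localization signal, accepting somewhat less export than wild type gives. My fallback is E109K, which localizes normally and should work fully at this length, though it still self-associates somewhat. If we add probe-binding repeats, I must retest, because longer RNAs tend to need multimerization more.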